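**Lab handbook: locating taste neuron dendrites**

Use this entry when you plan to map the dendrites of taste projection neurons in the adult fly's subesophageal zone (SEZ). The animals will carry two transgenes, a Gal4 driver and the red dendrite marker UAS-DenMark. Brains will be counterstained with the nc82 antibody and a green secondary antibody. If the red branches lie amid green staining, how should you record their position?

These images arise from two separate labels. Gal4 switches on DenMark in selected cells, while nc82 binds native Bruchpilot protein at synapses throughout the brain. Green around the dendrites is the expected counterstain.

1. Use the green channel as an anatomical map. Ambiguous SEZ staining occurs in adults with the combined third-chromosome DenMark and synaptotagmin-eGFP stock, which gives green there whether the targeted taste projection neurons have dendrites or terminals in the region. That stock calls for controls without Gal4. Your flies carry no synaptotagmin-eGFP, so that concern does not apply.
2. Collect a stack through the full depth of the SEZ, because a partial stack can cut off branches.
3. Align the green channel to the lab's reference brain, so that positions are comparable between animals.
4. Apply the same alignment to the red channel and outline the arbor, since DenMark is what identifies the dendrites.
5. Record the outlined territory as the dendritic field and add it to the map.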